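Can the cells that a method misses decide its result? Antibodies can remove nearly all of a mouse's neutrophils, a kind of immune cell, yet barely slow the breakdown of an oxidation-sensitive implant. Disabling oxidant production in these and related cells essentially stops it. Possibly the few neutrophils left are enough.

In recently injured mouse hearts, a fluorescent reporter misses most activated fibroblasts, probably because it lights up late. They are sorted into the "inactive" fraction and blur the comparison. In both cases, coverage is taken to be complete, and the overlooked cells may make a real difference seem small.

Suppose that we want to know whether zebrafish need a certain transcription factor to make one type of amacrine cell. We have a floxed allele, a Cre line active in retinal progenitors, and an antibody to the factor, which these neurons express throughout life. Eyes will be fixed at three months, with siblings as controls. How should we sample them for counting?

Here too, one label, "knockout", stands for an event that must happen separately in many cells. Wherever it fails, normal function continues. Progenitors that keep the gene would resemble the spared neutrophils, and their offspring would be misfiled like the dark fibroblasts. An essential factor could appear merely helpful.

Such failures can also have a geography. In mice, Rx-cre can delete completely in nasal retina but patchily elsewhere, so standard dorsoventral sections miss the best-deleted tissue. That observation comes from one colony and cannot tell us the pattern in fish, but it is a reason to look.

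Mark each eye's orientation before removal and record its side. Stain wholemounts for the factor and define regions by deletion, independently of cell loss. If deletion is uniform, any matched plane will serve. If it is complete only nasally, cut nasotemporally and report nasal counts separately, against controls matched for region and eccentricity. Finally, co-stain the remaining cells of that type: those containing the factor escaped deletion, while those lacking it can persist without it.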